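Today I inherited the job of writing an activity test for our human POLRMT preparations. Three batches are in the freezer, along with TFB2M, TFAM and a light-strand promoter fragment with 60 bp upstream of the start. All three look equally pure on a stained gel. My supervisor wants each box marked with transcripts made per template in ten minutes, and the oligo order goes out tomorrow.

An end-labeled primer will let me count molecules, but which one? The transcript opens with a base repeated three times, and my instinct is to use a dinucleotide or reach to +4 for an anchor. Both instincts are wrong here. The dimer slips or takes up +4 prematurely and stalls, while the +2 to +4 trimer primes badly. A good batch could look weak.

I'll order the +1 to +3 homopolymer and label its 5′ phosphate, since it extends cleanly. That preference is only qualitative, so I'll verify that the repeated nucleotide alone gives no ladder, +4 alone adds one base, and all four cold NTPs give full-length RNA.

I'll start at 100 nM DNA and 1 µM each of POLRMT and TFB2M, titrate primer to a plateau in excess over product, and bracket 300 nM TFAM because too much inhibits. Ten minutes must fall within the linear phase.

With free primer retained on the denaturing gel, each box gets this number for primed RNA: (run-off counts ÷ lane counts) × total primer concentration ÷ template concentration.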